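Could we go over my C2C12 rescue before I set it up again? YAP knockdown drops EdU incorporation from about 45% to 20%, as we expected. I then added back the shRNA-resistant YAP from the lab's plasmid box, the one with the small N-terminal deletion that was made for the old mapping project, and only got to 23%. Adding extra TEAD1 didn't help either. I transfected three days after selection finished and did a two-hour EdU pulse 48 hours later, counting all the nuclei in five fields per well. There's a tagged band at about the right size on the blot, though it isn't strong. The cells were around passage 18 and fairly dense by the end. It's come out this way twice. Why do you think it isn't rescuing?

I suspect the deletion has damaged the TEAD-binding domain, which sits near the N terminus, at roughly residues 50 to 100 in human YAP. That would also explain why extra TEAD1 didn't help. Sequence the plasmid before repeating anything, checking the deletion boundaries and the shRNA-resistant changes.

These are the causes I'd consider, in order:

1. The construct can't bind TEAD. Even a small deletion in that region can do it, so switch to full-length, shRNA-resistant YAP. If the boundaries are ambiguous, compare the two by TEAD co-IP or an 8xGTIIC reporter.

2. Too few cells are transfected. C2C12 cells often transfect poorly, and you're counting every nucleus. Complete rescue in 12% of cells would give exactly your 23%, and would fit the weak band. Stain for the tag and score EdU in positive and negative cells separately. If you have spare fixed wells, this is the quickest test: around 45% in tagged cells means the construct works, while around 20% points back to the deletion or cell state.

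3. The cells have left the cycle. Crowding inactivates YAP and pushes C2C12 toward differentiation, which late add-back may not reverse. Use an earlier passage, stay below about 60 to 70% confluence at the pulse, and stain for myogenin if in doubt.

Next time, I'd run control shRNA with empty vector, then knockdown with empty vector, full-length YAP, the deletion and, if you have it, the TEAD-binding mutant S94A (human numbering). Drop the extra TEAD1, keep the two-hour pulse, and count at least 200 tagged cells per condition, using cotransfected nuclear GFP to mark the empty-vector cells. Blot with a YAP antibody that recognizes both forms to compare against endogenous levels.

If delivery stays poor, introduce the rescue by lentivirus before knocking down, which also avoids having to reverse an arrest. Should well-expressed full-length YAP restore Ctgf and Cyr61 but not EdU, test a second hairpin for an off-target effect.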